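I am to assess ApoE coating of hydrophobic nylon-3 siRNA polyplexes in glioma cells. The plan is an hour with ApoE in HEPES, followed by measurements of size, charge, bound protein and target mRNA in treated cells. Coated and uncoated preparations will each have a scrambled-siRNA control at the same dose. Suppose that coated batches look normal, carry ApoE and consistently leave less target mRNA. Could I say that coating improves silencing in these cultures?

Nonspecific toxicity is the obvious objection, but the matched scrambled controls account for that.

I do pause over handsome particles being offered as evidence, because an early sign can survive the failure of everything after it. Bacteria given an extra, working partition gene can show normal protein levels and still, inexplicably, missegregate their chromosomes. Likewise, polyplexes precoated with polysorbate 80 can look sound and bind extra ApoE while losing uptake entirely, hence the preference for direct coating.

To be fooled that way, though, I would need to be inferring function from a substitute. Here target mRNA is on the list, so I would be measuring silencing itself. I will coat directly as planned and, if the result holds against the scrambled controls, report improved silencing in these cells.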